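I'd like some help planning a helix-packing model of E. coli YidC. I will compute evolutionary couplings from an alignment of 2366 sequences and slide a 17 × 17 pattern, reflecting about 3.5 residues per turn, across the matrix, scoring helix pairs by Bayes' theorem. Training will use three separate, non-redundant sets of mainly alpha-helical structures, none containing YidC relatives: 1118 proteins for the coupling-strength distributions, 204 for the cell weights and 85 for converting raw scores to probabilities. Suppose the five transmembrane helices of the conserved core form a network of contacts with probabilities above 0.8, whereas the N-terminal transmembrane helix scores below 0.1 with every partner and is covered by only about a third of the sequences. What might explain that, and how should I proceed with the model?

Coupling analysis detects contacts that are conserved and adequately sampled. The N-terminal helix of E. coli YidC is a poorly conserved signal anchor, separated from the core by a large periplasmic domain and absent from many homologues. It may therefore have no fixed packing partner. However, one-third coverage leaves only about 800 sequences, fewer after redundancy weighting, and hydrophobic anchors align poorly. That loss could readily hide a real contact, so a low score cannot establish that the helix is isolated.

Another concern is that the cell weights might reflect quirks of the 204 proteins used to fit them. To alter the interpretation, those quirks would have to turn several probabilities above 0.8 into weak ones, or selectively suppress every contact of one helix. This is unlikely, because the pattern reflects general helical geometry, each protein supplies multiple helix pairs, and calibration on 85 separate proteins would temper overfitted scores. With no YidC relatives in training, memorisation is also excluded. Different training sets might shift marginal pairs, but should preserve so large a contrast.

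The sensible course is to model the five core helices and omit the N-terminal helix, reporting its position as undetermined. The high-probability pairs can set the arrangement, and their strongest residue couplings can set register and rotation, subject to membrane topology and loop lengths. The low scores should not become repulsive restraints. Placing the first helix would need independent evidence, such as crosslinking, but the core model need not wait for it.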